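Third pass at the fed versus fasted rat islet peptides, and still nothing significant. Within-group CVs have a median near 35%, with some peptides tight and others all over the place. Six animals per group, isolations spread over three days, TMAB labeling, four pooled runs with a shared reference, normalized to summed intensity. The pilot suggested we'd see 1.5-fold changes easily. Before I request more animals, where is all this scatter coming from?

My first suspect is islet isolation, particularly differences between days. Digestion time, exocrine contamination and time spent warm affect some peptides far more than others, which fits your mixture of tight and scattered values. Summed intensity can add to this, because a few insulin and C-peptide signals can dominate the total.

The tags could give the same mixture, so compare CVs for peptides with and without Tyr, His or Cys. Impurities in some TMAB batches iodinate Tyr and His (+125.897 Da per iodine) and cyanylate Cys (+24.995 Da), depleting these peptides unevenly between channels. Search for those products, and exclude all peptides with these residues, even unmodified, unless identical aliquots give equal channels and negligible side products.

Renormalize to the median log ratio of the remaining well-measured peptides, then color a PCA by isolation day, run and tag. Clustering by day, especially with variable truncation fragments, implicates preparation. Clustering by run or tag suggests a noisy reference, labeling or isotope overlap. If CV mainly rises as intensity falls, filter out weak peaks. Reanalyze in limma with day and run as factors, provided fed and fasted animals were represented within each.

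If that doesn't settle it, split leftover extract and label one aliquot with each tag. CVs around 10 to 15% put the scatter upstream, while 30% means the measurement needs fixing first.

The pilot was probably optimistic. At 35% CV, six per group gives only about 45% power for a 1.5-fold change, and 80% takes about twelve, before multiple testing correction. At 20%, six would do for a preselected peptide. For any new animals, balance groups within days, match islet numbers and heat-inactivate promptly, since long handling or recovery culture can also erase the fasting effect.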